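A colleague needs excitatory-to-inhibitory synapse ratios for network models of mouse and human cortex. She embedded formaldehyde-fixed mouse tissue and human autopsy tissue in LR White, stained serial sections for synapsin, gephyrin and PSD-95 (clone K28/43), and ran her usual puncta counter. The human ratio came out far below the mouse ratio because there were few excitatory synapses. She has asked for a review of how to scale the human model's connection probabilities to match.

The model should not be scaled to this ratio, because its numerator probably reflects antibody failure. K28/43 labels mouse and surgical human cortex well, yet produces very sparse, essentially nonspecific staining in autopsy cortex prepared the same way. Related clones still label synapses there, so the protein is present. The excitatory count needs to be measured again.

1. Obtain K28/77 as the first choice, along with K28/74 and K28/37. Changing the clone matters most. Leave the preparation alone, since lighter fixation can compromise other targets and stripping resin harms ultrastructure.

2. Titrate the candidates on serial 70 nm sections from several of the actual donors. Prescreening on embedded transfected cells is useful with dozens of candidates, but it is unnecessary for three and does not mimic postmortem change.

3. Co-label with synapsin and an independent PSD-95 antibody. Expect true puncta to extend over at least two sections, abut synapsin, and avoid nuclei and gephyrin-positive inhibitory synapses. Remove lipofuscin from the analysis.

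4. Define synapses with the reference marker and calculate two scores. Sensitivity is synapses detected per unit volume, and specificity is synapses detected divided by all of that clone's puncta. Select a clone that does well on both.

5. Check the gephyrin labeling on the donor sections too, because the denominator also depends on an antibody meeting new material.

6. Stain fresh mouse and human ribbons with the selected clone and recount. If human excitatory density is still lower, reproduce that result with a second working clone before passing the ratios to the model.

The existing counts cannot be rescued with a multiplier. What is known about this failure is qualitative and supplies no correction factor, and even working clones may not detect as many synapses as they would in surgical tissue. She should therefore run the model over a range of human ratios and report that uncertainty.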